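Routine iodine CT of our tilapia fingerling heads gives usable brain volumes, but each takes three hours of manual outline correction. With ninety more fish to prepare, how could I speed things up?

I'd train a model on the brains you've already corrected. Give Biomedisa or nnU-Net ten to twenty, cropped to the braincase and covering your sizes and treatments. Hold back five to check volume agreement and correction time.

With too few finished brains, outline every tenth slice and use Biomedisa's interpolation or Slicer's Fill between slices. For whole brain volume, downsampling twofold usually saves time with little loss.

Before staining the ninety, see where your corrections go. If the brain blends into neighbouring tissue, try shorter and longer staining on a few spares, checking that shrinkage matches your earlier fish. If corrections follow streaks near the eyes, iodine-loaded lenses may be hardening the beam. Test removing them before staining through small cuts at the corneal margin, leaving the eye cups. Then keep preparation, staining, orientation and scan settings identical, because automation depends on consistency.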